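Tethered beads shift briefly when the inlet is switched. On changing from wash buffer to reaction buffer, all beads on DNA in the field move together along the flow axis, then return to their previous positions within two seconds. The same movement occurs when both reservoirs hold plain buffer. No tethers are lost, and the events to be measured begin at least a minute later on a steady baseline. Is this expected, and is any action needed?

Yes, this is expected, and no corrective action is needed. Switching the inlet causes a brief pressure change, which alters the drag on every bead at once. The beads return when the flow settles.

The same movement with plain buffer in both reservoirs shows that the cause is mechanical and unrelated to the reaction components. The tethers survive and return to their starting positions, and the two-second disturbance ends long before the events of interest begin.

For the analysis, routine handling is enough:

- Record the switch time and exclude about five seconds around it, so that automated event detection doesn't count the movement.
- Take the baseline from the steady stretch after the beads have returned.
- Use the movement as a marker for aligning recordings if that is helpful. It marks the switch itself, and reagents arrive later, after a delay of roughly the intervening tubing volume divided by the flow rate.

The measurements can go ahead with the setup as it is.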